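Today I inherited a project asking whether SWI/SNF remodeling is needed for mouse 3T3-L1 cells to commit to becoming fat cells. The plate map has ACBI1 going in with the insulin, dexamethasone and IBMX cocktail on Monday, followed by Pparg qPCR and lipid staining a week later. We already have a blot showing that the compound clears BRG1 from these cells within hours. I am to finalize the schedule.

Those hours overlap the first response to the cocktail, and chromatin may lag further, so Monday dosing could hide an early requirement. I will start compound and vehicle on Sunday, verify depletion and healthy, undifferentiated cells on Monday, then induce and keep dosing. To locate the sensitive period, one series will start on days 0 to 3 and run to harvest. Another will start Sunday and wash out on days 0 to 3, with recovery checked. A day's lead is only a guess for adipogenesis, so I will also try two.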